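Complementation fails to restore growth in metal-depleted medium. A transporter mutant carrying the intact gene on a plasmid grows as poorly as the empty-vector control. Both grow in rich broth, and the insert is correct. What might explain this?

My best bet is that the mutation is polar, since metal transporters often sit in operons. Check downstream transcripts by RT-qPCR, then complement with the whole operon or make an in-frame deletion.

- The gene may not be expressed. Check the promoter, ribosome binding site and inducer, and remove any tag.
- Overexpression may be toxic or unbalance the subunits. Try a low-copy vector with the native promoter.
- The medium may be too depleted even for wild type. Titrate metal back.

Run wild type and mutant, each with both plasmids, with and without added metal. Poor growth of empty-vector wild type implicates the medium or antibiotic, while inhibition by the insert suggests toxicity. If single-copy operon complementation also fails, sequence the mutant for a second mutation.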